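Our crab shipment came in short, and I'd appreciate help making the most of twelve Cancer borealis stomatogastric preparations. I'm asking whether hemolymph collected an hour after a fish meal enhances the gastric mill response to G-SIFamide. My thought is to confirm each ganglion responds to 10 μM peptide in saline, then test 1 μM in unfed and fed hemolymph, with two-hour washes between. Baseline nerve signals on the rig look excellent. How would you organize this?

That schedule could wrongly show that neither hemolymph supports the rhythm. Your 10 μM check would itself depress gastric mill activation for hours, as would either peptide-hemolymph mixture, while continued pyloric acceleration hid the loss.

Drop the benchmark or move it to other ganglia. Allocate six preparations at random to fed hemolymph and six to unfed, and give each its mixture only once, for 15 minutes. Let prolonged inferior cardiac bursts (at least one second) with pyloric interruptions define the rhythm, since lateral/dorsal gastric alternation is unreliable. Compare burst counts and rhythmic fractions between groups, counting each ganglion once.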